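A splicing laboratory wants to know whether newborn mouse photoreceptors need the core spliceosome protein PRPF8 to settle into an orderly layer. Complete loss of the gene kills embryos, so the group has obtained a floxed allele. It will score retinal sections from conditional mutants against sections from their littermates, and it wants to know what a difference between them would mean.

The usual approach takes any Crx-Cre line and attributes the whole difference to photoreceptors, but Cre deletes wherever it is active. As rough bookkeeping,

mutant − control = P + E + S + I,

where P is the effect of photoreceptor deletion, E that of pigment epithelium deletion, S that of deletion elsewhere, and I their interactions.

The difference isolates P when other tissues either keep the gene or tolerate losing it. Tolerance is implausible for a core splicing factor, so they must keep it. Cre-negative littermates cancel none of these terms, and more mice only measure the sum more precisely.

The 12-kb promoter Crx-Cre acts in pigment epithelium and brain, admitting E and S, and potentially whorls and stunting. Hence choose the 219-kb BAC-Crx-Cre, which has no detectable pigment epithelium activity. Confirm the construct, check with a tdTomato cross that photoreceptors are labeled and the epithelium is not, and inspect Crx-expressing bipolar cells. Then verify protein loss in sections and score layering at postnatal day 9.

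E has not been isolated experimentally, and Cre timing or efficiency could also alter P.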